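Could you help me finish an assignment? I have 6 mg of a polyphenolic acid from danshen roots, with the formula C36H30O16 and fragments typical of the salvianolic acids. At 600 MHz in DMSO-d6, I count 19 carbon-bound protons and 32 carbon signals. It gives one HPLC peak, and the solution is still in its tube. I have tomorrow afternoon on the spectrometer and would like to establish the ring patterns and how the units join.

Acids of this class can lose individual aromatic and oxymethine signals to broadening in DMSO-d6 while the remaining lines stay narrow. Your 19 is therefore a lower bound, and rings assigned from it could come out too substituted. The four unobserved carbons might be broadened too, rather than overlapped.

Begin tomorrow by adding a few microlitres of D2O to your tube. Rerun the proton experiment, lay it over the original, and search the aromatic and oxymethine regions for new intensity. Include broad arrivals in your total. The evidence for this remedy is limited, but the overlay will tell you within minutes whether it helps.

Next, subtract the revised C–H count and the exchangeable protons you can justify from 30. If hydrogens or carbons remain unaccounted for, spend the afternoon on HSQC and HMBC at around 328 K, reading carbon shifts from the correlations. Should that fail, try acetone-d6 or methanol-d4.

Leave the ring patterns until then. Join the units by HMBC, and use NOESY across any ether that lacks correlations, paying particular attention to recovered protons.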